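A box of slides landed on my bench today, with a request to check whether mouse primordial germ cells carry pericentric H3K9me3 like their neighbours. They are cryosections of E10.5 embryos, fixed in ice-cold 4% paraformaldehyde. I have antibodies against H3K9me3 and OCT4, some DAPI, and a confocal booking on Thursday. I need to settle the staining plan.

These images come from antibody binding whatever epitope the preparation leaves available, so dimness need not mean absence. Around E11.5, routinely fixed germ cells can look falsely negative beside normal soma. At that age I would post-fix slides for 30 minutes at 37 °C and confirm in nuclear spreads. My embryos are E10.5, however, when H3K9me3 stains without the extra fixation. I will wash, block and incubate overnight as usual, then compare the signal over dense DAPI regions in OCT4-positive and neighbouring nuclei at identical settings.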